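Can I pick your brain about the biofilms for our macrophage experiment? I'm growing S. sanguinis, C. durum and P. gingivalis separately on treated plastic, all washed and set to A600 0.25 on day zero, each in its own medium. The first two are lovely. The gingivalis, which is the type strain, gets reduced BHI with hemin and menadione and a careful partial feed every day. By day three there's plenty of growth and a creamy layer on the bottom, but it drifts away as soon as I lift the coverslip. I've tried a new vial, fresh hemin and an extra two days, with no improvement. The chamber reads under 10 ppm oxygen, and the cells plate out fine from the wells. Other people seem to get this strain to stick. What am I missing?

My best bet is that you're seeding the gingivalis too heavily. A600 0.25 suits the other two, but this strain can attach poorly from a dense start on bare plastic, possibly because it exhausts the medium or settles into a loose layer like yours. Start at 0.01 and keep replacing about three-quarters of the medium daily. There's no established cutoff, so compare 0.003, 0.01, 0.03 and 0.1 with your 0.25, then dip once on day three and stain with crystal violet alongside sterile blanks.

If it still lifts, coat the coverslips with clarified, filter-sterilized saliva for two hours at 37°C, or fibronectin at 10 µg/mL overnight at 4°C. Drain and pre-reduce them, inoculate, and leave them untouched for 48 hours, in case feeding lifts the young film.

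BHI should work, but you can try tryptic soy broth with 1 g/L yeast extract and your usual supplements. You can also let late-log cells attach in reduced PBS for two to three hours before adding broth. Resuspend gently to spare the fimbriae.

One plate covers these fallbacks: compare coated and bare coverslips in both broths, fed and unfed. If nothing holds, try poly-L-lysine, or grow the film on a membrane on blood agar, accepting that this is a different model.

If you need a coating, use it for all three species and include a coated, sterile coverslip with the macrophages, because saliva and fibronectin can both alter their response.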